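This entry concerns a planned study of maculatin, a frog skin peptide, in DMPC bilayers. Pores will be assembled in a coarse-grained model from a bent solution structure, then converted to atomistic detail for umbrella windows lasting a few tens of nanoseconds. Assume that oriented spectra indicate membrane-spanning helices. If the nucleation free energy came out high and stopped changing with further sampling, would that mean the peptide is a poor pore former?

That reading would be premature. For melittin moved from MARTINI 2.2 to CHARMM36, a kinked assignment gives a higher nucleation free energy than a continuous helix, because 50 ns windows preserve the starting structures. Both profiles look converged. Laboratories' results differ even there, so for maculatin this is a risk to check.

1. Take a continuous helix as the default, since the spectra indicate spanning helices. In MARTINI 2.2, set 60° proper dihedrals with 400 kJ/mol force constants on the whole backbone, termini included. Keep the hinge instead if evidence shows bending within pores.
2. Prepare the bent version identically, because hinged peptides can span too. Run three independent replicas of each to estimate error.
3. Compare peptide numbers and shapes in the pore after backmapping and 50 ns, to see what each preparation leaves behind.
4. Calculate both profiles even for similar pores, as the earlier windows also count.
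5. Use the helix if the profiles agree within replica error. If they don't, a lower value isn't automatically the true one, so report both as dependent on preparation.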